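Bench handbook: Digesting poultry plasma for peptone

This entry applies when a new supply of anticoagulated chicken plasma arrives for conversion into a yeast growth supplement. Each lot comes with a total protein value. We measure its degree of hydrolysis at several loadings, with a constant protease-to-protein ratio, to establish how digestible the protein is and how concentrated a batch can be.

1. Split the lot and keep half untreated. Dialysable solutes can hide a third or more of the attainable Alcalase hydrolysis in citrated bovine plasma. This is unconfirmed for chicken, so a paired test is needed.
2. Dialyse the other half cold against distilled water with a membrane near 14 kDa. This is the essential step, because dilution alone never reduces contaminant per unit of protease.
3. Replace the bath until it remains at roughly 1 µS/cm. Rising conductivity means that salts are still leaving.
4. Assay the retained protein and recalculate water and enzyme additions. The supplier's value no longer applies after dialysis.
5. Digest both halves at the lowest and highest loadings. Include the lowest because even a plateau among dilute samples can be suppressed.
6. Compare heights and slopes. A gap measures the effect of dialysis, while a slope that disappears should not be assigned to protein concentration.
7. Cross-check free amino groups to help rule out titration artefacts.
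8. Plan batches from whichever preparation production will use, since dialysed results may overstate crude performance.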